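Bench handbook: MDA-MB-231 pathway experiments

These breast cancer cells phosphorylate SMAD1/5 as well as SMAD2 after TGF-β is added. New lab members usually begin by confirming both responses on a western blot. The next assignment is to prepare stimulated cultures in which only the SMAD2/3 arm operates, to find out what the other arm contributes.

Combine 1 µM LDN-193189 with 0.125–0.25 µM SB-431542.

1. Add both before TGF-β. LDN-193189 alone stops BMP-induced SMAD1/5 phosphorylation but only reduces the TGF-β-induced signal, possibly because inhibited ACVR1 still offers SMAD1/5 to TGFBR1.
2. Keep SB-431542 low. A little eliminates the leftover signal and largely spares SMAD2, whereas 10 µM blocks both arms.
3. Blot at the peak, around one hour, because later fading mimics inhibition.
4. Titrate, since lines differ. Use the least SB-431542 that returns phospho-SMAD1/5 to baseline with phospho-SMAD2 nearly unchanged.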